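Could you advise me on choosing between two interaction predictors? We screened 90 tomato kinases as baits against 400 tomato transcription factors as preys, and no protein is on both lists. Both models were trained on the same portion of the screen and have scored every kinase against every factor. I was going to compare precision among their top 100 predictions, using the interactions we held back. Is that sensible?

Drop the training pairs, take each model's top 100, and divide its held-out hits by 100, as you intended. Compare the precision-recall curves too, so that the choice does not hang on one cutoff.

Pooled rankings can mislead when proteins may be paired with themselves. Homodimers are so much more common per pair that a model favoring them can win while finding few partners. Your baits and preys share no protein, so no such pair exists in your matrix. Every hit already joins two different proteins, and your usual comparison answers the question.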